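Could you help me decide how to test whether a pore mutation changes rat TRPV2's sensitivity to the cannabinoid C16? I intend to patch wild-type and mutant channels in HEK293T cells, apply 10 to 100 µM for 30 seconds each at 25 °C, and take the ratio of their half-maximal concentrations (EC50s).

Your ratio could confuse speed with sensitivity. In these cells, wild-type C16 currents grow greatly after preheating but take more than minutes-long applications to settle at 25 °C.

Heat wild-type cells once to about 60 °C without agonist, then fit baseline-subtracted plateaus recorded at 42 °C.

The mutant need not behave alike. Confirm that preheating enlarges its response, and watch vehicle, 10 and 100 µM for two to three minutes each at 25 °C, then at 42 °C.

Compare apparent EC50s if identical treatment gives both channels stable baselines, plateaus and curves approaching saturation. Otherwise, check delivery and compare fixed-time responses.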